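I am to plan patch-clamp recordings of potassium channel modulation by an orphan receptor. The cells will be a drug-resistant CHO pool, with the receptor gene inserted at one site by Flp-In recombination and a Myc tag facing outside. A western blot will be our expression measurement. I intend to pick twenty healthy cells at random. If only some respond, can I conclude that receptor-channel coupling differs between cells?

Each recording samples one cell, whereas the blot averages the dish. That matters because Flp-In pools of GPR18 in HEK293 cells span a wide range of receptor levels, including undetectable ones. Some other receptors come out uniform, and I can't yet say which pattern ours follows in CHO. If it resembles GPR18, I could mistake a shortage of receptor for poor coupling.

Before booking the rig, I'll stain chilled live cells for Myc, with untransfected parental CHO cells alongside to set the detection threshold. I want surface staining because that is the receptor I intend to stimulate. I'll image both, find cells by their nuclei so that unstained ones get counted, and plot intensity per cell.

If everything sits near background, I'll improve the stain. If there is one tight positive peak, I'll treat expression as even and patch at random. If I see a broad spread or negatives, I'll try pairing each recording with that cell's tag signal, analyse positives and negatives separately, and compare coupling only between similarly stained cells.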